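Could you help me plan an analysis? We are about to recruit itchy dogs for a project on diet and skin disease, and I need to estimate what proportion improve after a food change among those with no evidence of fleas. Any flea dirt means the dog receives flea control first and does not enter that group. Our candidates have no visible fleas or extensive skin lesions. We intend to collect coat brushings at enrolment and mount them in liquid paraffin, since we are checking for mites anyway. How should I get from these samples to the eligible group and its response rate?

Most people would enrol every dog with a negative slide and count those that improve. That would admit dogs with light flea contamination, because a fragment or two is easily missed in oil. If fleas keep those dogs itching, the diet will look less helpful than it is. Wet paper reveals more of these traces, probably because dissolved blood spreads into a conspicuous halo, so build it into enrolment.

1. Brush each dog's whole body vigorously with your fingertips over a clean surface. Test even clean-looking samples.
2. Remove hair and bloody crusts. Halve the debris before adding liquid, since the same material cannot serve both tests.
3. Scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes.
4. Meanwhile, mount the other half in liquid paraffin. Scan the whole coverslip in rows at ×40 total magnification, using moderate light and a lowered condenser. Note dark red, comma-shaped or round particles, mites and eggs.
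5. Tap the back of the paper to shed the debris, and look for reddish halos.
6. Refer the dog for flea control if either half shows even one halo or characteristic particle. When only paper is positive, check for scratched or bleeding skin and note it, because that result may be false.
7. Admit dogs to the group only when both tests are negative. Collect more material if the slide shows no mites but you still suspect them.
8. Divide the number of eligible dogs that improve by the number of eligible dogs assessed after the food change. Give a confidence interval and report dropouts.

Describe the group as "flea dirt not detected", since both tests can miss it. The evidence favouring paper is limited and says nothing firm about true sensitivity. Keep the two results in separate columns so you can see how many dogs the slide alone would have admitted, remembering that scarce particles sometimes land in just one half by chance.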